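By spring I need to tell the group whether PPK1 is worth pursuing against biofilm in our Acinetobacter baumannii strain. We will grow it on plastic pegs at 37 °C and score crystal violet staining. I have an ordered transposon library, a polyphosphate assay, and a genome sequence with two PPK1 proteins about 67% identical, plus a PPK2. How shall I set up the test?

The question is phrased as though there were one target, but the name covers two proteins. In that position it is easy to disrupt the familiar one, watch its product fall, and feel that the activity has been tested. Yet the bulk product can come mostly from one copy while the phenotype answers to another.

For me, the familiar one would be PPK1B. If its mutant coated the pegs normally, I might report a dead end with PPK1A still working in every cell.

Those two can give opposite results: less polyphosphate but intact biofilm without PPK1B, and roughly normal polyphosphate but less biofilm without PPK1A. Why is unknown. Since the picture across labs is mixed, I'll treat that as a possibility to test.

I'll pull mutants for both, and for PPK2, and verify which gene each insertion hits. Using translucent cells with the same passage history, I'll measure polyphosphate and biofilm in all of them. Then I'll add vehicle or gallein, which inhibits all three enzymes, trying doses around 100 micromolar alongside growth curves. The relevant mutant should look like the treated parent and respond no further, with room left for staining to fall. I'll confirm it with a second allele, and won't recommend rejection until combined mutants have also shown nothing.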